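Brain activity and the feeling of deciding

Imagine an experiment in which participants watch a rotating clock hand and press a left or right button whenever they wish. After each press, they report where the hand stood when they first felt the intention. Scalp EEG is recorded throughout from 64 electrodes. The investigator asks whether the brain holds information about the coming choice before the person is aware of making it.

Most investigators would begin by aligning epochs to the press, decoding the button at each latency, and subtracting the first significant latency from the reported time of intention. The difference looks like the duration of an unconscious decision.

To see why it need not be, picture a marker stepping randomly along a line, favoring neither direction. An independent gate occasionally opens, and an action occurs only if the marker is then at the left or right end. If the marker forgets its position between openings, the next choice cannot be predicted. Yet looking back from any left action, we find it near the left end, since it moves only a step at a time. Aligned accuracy therefore climbs before the action. The extent to which EEG rises share this origin has yet to be worked out. They could also reflect a real buildup toward the choice.

The essential test puts the decoder in the position of an observer who does not know when the press will come. Take windows on a regular schedule, say every 250 milliseconds, with filters that use only past samples. Label each by the next button, train on some blocks, and test on the rest. Never select or group these windows by their distance from the press. Compare accuracy with a baseline that sees no EEG and with the aligned curve.

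The control to try afterward is a simulation with fitted dynamics and an independent gate, epoched like the EEG. A label permutation misses the effect because it destroys it. A similar simulated rise does not, however, exclude prediction.

Conclude that EEG predicts the choice if the scheduled windows beat the baseline. If only aligned epochs decode, report classification, and do not present the gap before reported intention as evidence of an earlier decision.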